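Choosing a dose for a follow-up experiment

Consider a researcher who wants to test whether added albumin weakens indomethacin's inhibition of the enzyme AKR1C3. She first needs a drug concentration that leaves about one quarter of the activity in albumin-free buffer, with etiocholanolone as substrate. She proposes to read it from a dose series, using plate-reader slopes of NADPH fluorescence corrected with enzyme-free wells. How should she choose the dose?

Build the dose-response curve from product measured by gas chromatography–mass spectrometry (GC-MS). When AKR1C3 reduces etiocholanolone in an indomethacin series, fluorescence drops faster in some enzyme-free wells than in the reactions, particularly at the higher doses. Subtraction scatters activities below zero and far beyond 100%, leaving no curve from which to choose a dose. This is so even though the drug-free assay yields a Michaelis constant.

Begin with a time course to establish whether product accumulates linearly for 1000 seconds. Then incubate 1.03 µM enzyme with 12 µM NADPH, 7 µM etiocholanolone and 0.1–100 µM indomethacin at 37 °C in 0.1 M phosphate-buffered saline (PBS). Carry enzyme-free blanks and solvent-matched drug-free controls through the whole procedure. End the reactions with 200 µL cold acetonitrile at 1000 seconds, or within the linear period if that is shorter.

Next, add the internal standard, 10 µL of 0.1 g/L methyltestosterone. Centrifuge, and extract the supernatant using 1 mL PBS and 5 mL tert-butyl methyl ether. Evaporate the ether phase and silylate with 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) for 30 minutes at 75 °C. Measure 5β-androstane-3α,17β-diol against standards.

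Express product as a percentage A of the control, plot it against log dose, and fit

A = 100 / [1 + (I / IC50)^h],

where I is the inhibitor concentration, IC50 is the concentration giving half activity, and h describes steepness. Setting A to 25 gives

I = IC50 × 3^(1/h).

Under these conditions the IC50 is near 5 µM, so the dose would be roughly 15 µM if h turns out to be close to one. The researcher should calculate the dose from her own product curve, then use GC-MS for the albumin comparison too.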